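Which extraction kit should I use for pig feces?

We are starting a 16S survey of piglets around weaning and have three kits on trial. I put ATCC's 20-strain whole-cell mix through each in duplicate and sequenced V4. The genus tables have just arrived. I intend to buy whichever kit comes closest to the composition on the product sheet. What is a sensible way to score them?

Best answer: A whole-cell mock can depart from its label for reasons peculiar to that product. Yours can yield over 30% Bacillus against a nominal 6%, even with kits that handle other material well. The closest kit could simply have a bias that offsets this excess.

Before scoring, put a second supplier's cell mock, such as Zymo's, through all three kits in duplicate. Add blanks and split feces from at least three piglets, and sequence matching DNA standards to reveal errors arising after extraction.

For expected shares, multiply each strain's cell fraction by its 16S copy number and divide by the sum of those products. Compare observed with expected by genus, treating threefold as a rough tolerance for cells.

If all kits badly distort one mock in the same way but recover the other, report the distorted one and leave it out of the score. Choose on Bray-Curtis dissimilarity for the remaining mock, clean blanks and convenience, checking that piglets differ much more than kits. Evidence for the Bacillus excess is limited, so try another lot or qPCR if you can.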